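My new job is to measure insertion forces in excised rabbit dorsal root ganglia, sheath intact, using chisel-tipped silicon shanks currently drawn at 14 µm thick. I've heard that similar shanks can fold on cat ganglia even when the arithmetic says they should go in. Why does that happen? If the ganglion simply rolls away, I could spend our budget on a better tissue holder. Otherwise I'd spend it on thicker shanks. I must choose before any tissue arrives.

The cause hasn't been established. Tissue movement or tip slip might remove sideways support, or the failures might land on tougher patches. A holder addresses only one of those possibilities, whereas stiffness helps with all of them. Rabbit ganglia may or may not behave alike, but with no chance to test, I'll take the precaution.

I'll use the free-tip buckling load, π²EI/(2L)², for bending stiffness EI and unsupported length L, and require three times a generous estimate of entry force. That means about twice the thickness a pinned-tip calculation would give. The money goes to thicker shanks.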